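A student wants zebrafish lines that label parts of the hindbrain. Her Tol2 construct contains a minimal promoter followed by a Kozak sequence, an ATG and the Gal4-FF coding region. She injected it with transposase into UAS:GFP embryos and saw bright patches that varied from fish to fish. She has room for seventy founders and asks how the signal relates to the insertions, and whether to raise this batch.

Gal4-FF here has its own promoter and start codon, so it is translated as a free protein. The plan follows from tracing the signal.

An insertion lands near an enhancer, which activates the minimal promoter in certain cells. Those cells make Gal4-FF, which binds UAS and turns on GFP. Brightness therefore depends on how much activator is made and how well each molecule works. Injected fish are mosaic, so their patches differ, and only germline insertions reach the next generation.

Trouble arises when Gal4 lacks a start codon and exists only as a fusion to a trapped protein. Endogenous expression, a fusion partner and weak activation then probably combine to push the signal below detection. Such vectors call for Gal4-VP16 by default and an embryo comparison before trusting anything weaker.

Her construct requires no fusion, and Gal4-FF works well in this arrangement. She should raise the healthy fluorescent embryos, cross the adults to UAS:GFP fish, and keep offspring with reproducible hindbrain patterns. She can then outcross to isolate single insertions and map them by inverse PCR.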